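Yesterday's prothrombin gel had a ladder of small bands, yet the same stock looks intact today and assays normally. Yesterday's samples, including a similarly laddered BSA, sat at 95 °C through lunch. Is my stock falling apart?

No, your stock is almost certainly fine. The long spell at 95 °C broke up the gel samples. Prolonged heating in sample buffer hydrolyses peptide bonds, particularly after aspartate, and Tris becomes more acidic when hot, which helps that along. Because some bonds are much more fragile than others, you get a ladder of distinct bands.

The BSA was a handy accidental control, since an unrelated protein suffered the same damage in the same block. Real degradation in the stock would also still be there on today's gel.

Carry on using it, and throw away yesterday's heated samples. Next time, give them 3 to 5 minutes at 95 °C or 10 minutes at 70 °C, straight after adding sample buffer. If you can't load promptly, take them out and freeze them, then warm briefly to redissolve the SDS before loading.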